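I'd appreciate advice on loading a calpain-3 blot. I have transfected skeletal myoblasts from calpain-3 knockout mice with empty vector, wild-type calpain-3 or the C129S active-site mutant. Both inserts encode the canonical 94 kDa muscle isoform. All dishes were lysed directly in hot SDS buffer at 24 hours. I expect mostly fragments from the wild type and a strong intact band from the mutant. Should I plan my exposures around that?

Yes, plan around that expectation. It becomes unreliable when a splice variant or an unfamiliar cell type is involved, because the mutation removes only self-cleavage, which may then be a small part of total processing. The hMp84 variant in melanoma cells is such a case. Its wild type and mutant both show substantial intact protein and similar fragments, even though essentially only the wild type is harmful.

You are expressing the canonical muscle isoform in muscle cells, and rapid autolysis is known to dominate that isoform's processing. Removing it should leave the protein largely whole.

Load equal total protein from the three lysates on one gel. Expect a weak 94 kDa band with fragments around 55 to 60 kDa for the wild type, and a much stronger 94 kDa band for C129S. Take a short exposure to keep the mutant unsaturated and a longer one to see the remaining intact wild type. Use the empty-vector lane to identify background bands, then interpret fragments missing from the mutant as autolytic products in the ordinary way.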